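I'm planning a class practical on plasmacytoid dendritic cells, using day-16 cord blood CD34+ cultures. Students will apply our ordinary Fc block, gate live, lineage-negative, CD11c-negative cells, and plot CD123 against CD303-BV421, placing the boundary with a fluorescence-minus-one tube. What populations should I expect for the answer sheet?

Your boundary comes from withholding a whole reagent, so anything that reagent does will look like target recognition. Vaccine work has the same trap: T-cell diversity can fall from baseline even with an empty vector, yet the antigen gets the credit. Here, any antibody retention will read as CD303, and students will overcount.

Expect possibly two positive clouds, CD123-high and CD123-intermediate. The second can be largely nonspecific binding, probably to CD64, which can withstand an ordinary block and which your control cannot show.

Have students combine human IgG with TruStain FcX, starting with 2.5 µL apiece in 50 µL of cells. They should wait 15 minutes at room temperature and stain without washing. Intermediate-cell CD303 should then almost vanish. On the answer sheet, label only the CD123-high cells, which keep their staining, as plasmacytoid dendritic cells.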